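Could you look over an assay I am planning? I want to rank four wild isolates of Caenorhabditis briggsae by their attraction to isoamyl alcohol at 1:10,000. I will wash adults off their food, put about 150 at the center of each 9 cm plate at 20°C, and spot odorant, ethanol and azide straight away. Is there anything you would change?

First, watch a washed sample of each isolate on bare agar. In the touch-insensitive C. elegans mutant mec-4(u253), washing causes clumping for about 15 minutes, so an immediate assay begins before the animals separate. That might lower a score or only postpone arrival. Your isolates need not behave this way, but it is a reason to look.

If they all scatter promptly, keep your plan. If any clumps, borrow this schedule, which is workable in C. elegans although not shown to outperform an immediate start.

Put the worms on unseeded plates with no odorant or azide, and wick off the buffer. Wait 15 minutes and confirm dispersal, trying a longer wait for all four if clumps remain. Spot 1 µL of diluted odorant opposite 1 µL of ethanol. Five minutes later, add 1 µL of 1 M sodium azide to both spots. After a fixed period exceeding two hours, count paralyzed worms in one stereomicroscope field per spot. Report (odor − control) / (odor + control) and the fraction trapped, alongside solvent-only controls.

Let that first look settle the timing, and apply it to all four isolates.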